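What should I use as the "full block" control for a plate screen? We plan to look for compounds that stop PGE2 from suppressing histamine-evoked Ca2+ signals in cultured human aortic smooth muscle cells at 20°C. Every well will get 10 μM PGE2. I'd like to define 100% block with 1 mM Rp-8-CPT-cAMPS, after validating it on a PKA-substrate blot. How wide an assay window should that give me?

**Best answer:** You will have almost no window. In these cells, that antagonist partly reduces PGE2-evoked phosphorylation but leaves maximal Ca2+ suppression intact. With 8-Br-cAMP as the stimulus, it abolishes the evoked phosphorylation and the functional maximum still survives. Your control would pass the blot and then fail on the plate.

What it does to function is move the concentration curve about threefold to the right, which a saturating dose hides.

Before screening, run full PGE2 curves with and without the antagonist, and blot sister wells. Fit each curve's maximum and pIC50. Calculate ΔpIC50 as control minus inhibited, and take 10^ΔpIC50 as the fold shift. Expect weaker bands, matching maxima and a ΔpIC50 near 0.5. Characterize your hits the same way, since their blots won't tell you what they do to Ca2+.

Define 100% block with histamine wells that receive no PGE2. Screen near the half-maximal PGE2 concentration, and keep Rp-8-CPT-cAMPS on the plate as your reference for reduced sensitivity.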